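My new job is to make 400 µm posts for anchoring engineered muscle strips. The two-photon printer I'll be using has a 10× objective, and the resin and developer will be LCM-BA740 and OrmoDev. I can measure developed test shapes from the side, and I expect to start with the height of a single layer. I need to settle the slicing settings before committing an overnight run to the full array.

A single layer will tell me whether my exposure survives development. It won't tell me whether a stack holds together. With this resin under a 4× objective, its height can exceed the usable layer spacing about fivefold, and stacks spaced too widely end up short, warped or gone. Too little overlap is the likely reason. The size of the gap isn't established for a 10× lens, so I can't simply borrow that factor or the 30 µm spacing that works at 4×. I need developed stacks from my own optics, and one slide will do.

First I'll fix the power, speed and line spacing I intend to use overnight. I'll call the spacing I would have picked from the single layer s.

On the slide I'll write one layer at the glass surface and four blocks, each 100 × 100 × 400 µm to match the posts' height. Their layer spacings will be s, s/2, s/5 and s/10.

I'll develop the slide in OrmoDev exactly as I will the array, since surviving that step is the whole test. Then I'll image from the side, note whether each block is whole, deformed or missing, and divide its measured height by 400 µm.

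If the single layer and the s/10 block both vanish, I have an exposure or adhesion problem. I'll fix that, using more power or slower scanning for underexposure, and repeat. If the single layer stays and only the coarse blocks fail, I'll go to a finer spacing. Turning up the power doesn't rescue coarse stacks at 4×, so I won't spend the night betting on it here.

Finest isn't automatically best either, since tight spacing and high power add height and can overshoot. If the run looks too long, I'll try faster scanning and confirm that blocks survive it. The array gets the widest spacing whose block is intact with a height ratio near 1.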